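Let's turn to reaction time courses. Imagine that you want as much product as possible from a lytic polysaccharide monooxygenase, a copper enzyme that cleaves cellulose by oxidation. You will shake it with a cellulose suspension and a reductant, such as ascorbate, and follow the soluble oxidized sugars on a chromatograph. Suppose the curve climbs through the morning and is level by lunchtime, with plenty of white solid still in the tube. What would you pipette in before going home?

Many of you will say ascorbate, because reagents get consumed and catalysts are supposed to last. But take two bacterial enzymes, mgLPMO10 and ScLPMO10C. When they stop on microcrystalline cellulose at 50 °C with 1 mM ascorbate, they have run short of working enzyme. New enzyme gets production going. More ascorbate doesn't, even with extra cellulose. And the two together give less than enzyme by itself, particularly with ScLPMO10C.

Write down the conditions: sealed, shaken tubes, 10 g/L cellulose, 50 mM phosphate at pH 6.0, and 1 µM copper-loaded enzyme with the surplus copper removed. If that describes your reaction with either protein, add another 1 µM enzyme at four hours and leave it for 20 more. You'll spend twice the protein, without necessarily getting twice the sugar.

Change the enzyme, substrate or reductant, and the answer could change too. The same goes for long runs, bubbled air, free copper or other temperatures, although mgLPMO10 behaves the same way at 60 °C. In those other settings, and before any second restart, here is what you do.

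First, establish that production has stopped, by comparing samples at, say, two and four hours.

Second, mix thoroughly, because cellulose settles, and distribute the suspension into four sets of replicate tubes.

Third, give one set buffer, one enzyme, one reductant, and one enzyme plus reductant. Use your starting doses and keep final volumes equal. Don't skip enzyme alone, since without it the combination can look successful while losing you product.

Fourth, incubate for roughly 20 hours, filter, run the chromatography, and calculate each gain over buffer.

Now choose. No gain anywhere sends you to check substrate, oxygen, pH, temperature and your enzyme stock. If the combination wins, feed both. If one ingredient restarts the reaction and matches or beats the combination, feed that ingredient only.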